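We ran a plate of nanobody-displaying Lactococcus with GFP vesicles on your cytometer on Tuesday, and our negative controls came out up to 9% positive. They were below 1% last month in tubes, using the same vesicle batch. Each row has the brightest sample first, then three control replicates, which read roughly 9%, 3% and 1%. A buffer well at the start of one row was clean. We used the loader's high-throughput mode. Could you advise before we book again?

This looks like carryover from the bright well. A 9%, 3%, 1% decline in run order fits, and high-throughput mode generally rinses less between samples. Your clean buffer well came before the bright sample, so it did not test for this.

For the next booking, I would make these changes:

- Use standard mode with the largest wash available, and we can go through the settings with you.
- Run controls first and the brightest samples last, with two buffer wells after each bright one.
- Dilute dense samples to a similar concentration, aiming for a few thousand events per second or fewer.

Start with a short test: negative, bright sample, three buffer wells, then the same negative again, in both modes. GFP-positive cells tailing off through the buffer wells would confirm carryover. Compare counts rather than percentages in those wells. If the first negative is already high, run it in a tube too, since plate washing, splashing or vesicle ageing would then be more likely. Should carryover persist, use tubes with a rinse between them while we clean and check the probe.

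Check Tuesday's controls for positives as bright as the preceding sample, especially early in acquisition. The bright samples are probably usable, but repeat the controls rather than subtracting that background.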